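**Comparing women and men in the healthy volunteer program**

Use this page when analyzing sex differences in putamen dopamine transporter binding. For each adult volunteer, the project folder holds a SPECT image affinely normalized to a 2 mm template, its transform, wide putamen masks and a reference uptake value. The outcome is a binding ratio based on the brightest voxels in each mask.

1. Calculate DET, the absolute native-to-template determinant in millimeter coordinates, because it measures how much each head was enlarged.
2. Select the brightest round(1250 × DET^0.6) voxels per side. Striata scale as approximately intracranial volume^0.4, so smaller heads have larger striata after normalization. An unchanging count would isolate their peak uptake and favor women, whose heads are smaller on average.
3. Divide the selected mean by reference uptake and subtract one to obtain the ratio.
4. Plot ratios against DET within each sex before interpreting a difference, because some bias can remain.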